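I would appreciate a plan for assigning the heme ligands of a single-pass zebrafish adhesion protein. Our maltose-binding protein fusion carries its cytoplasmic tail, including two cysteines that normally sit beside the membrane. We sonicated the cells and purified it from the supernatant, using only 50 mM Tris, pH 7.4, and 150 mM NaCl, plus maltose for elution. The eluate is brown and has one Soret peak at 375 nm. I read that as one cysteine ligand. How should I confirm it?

Your reading is a reasonable working assignment, and you can test it in your present buffer. A lone peak can undercount cysteines when a protein has been extracted from membranes, because detergent can displace a ligand without releasing heme. Those samples need comparing in two detergents. Your fusion came from the supernatant in Tris and salt and never met detergent, so that comparison is unnecessary.

1. Run the eluate over a gel filtration column in the same buffer, following absorbance at 280 and 375 nm. Check that heme travels with the fusion. This matters most, because free hemin gives a band much like yours.
2. Scan the protein peak from 250 to 700 nm against column buffer. A lone band remaining at 370–385 nm is consistent with one thiolate. Two thiolates would usually give bands near 370 and 450 nm.
3. Add imidazole, adjusted to pH 7.4, to a separate aliquot and scan again. Bands near 360 and 421 nm would support a cysteine on one side of the iron with imidazole on the other.
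4. Replace each cysteine with alanine, singly and together. Purify these mutants alongside the wild type and maltose-binding protein alone, treating them all identically.
5. Compare band shapes as well as heights, since a ligand mutant can still carry heme. If only one single mutation changes the shape, that cysteine is your likely ligand. If only the double mutation does, the cysteines may substitute for each other.
6. Confirm thiolate ligation by electron paramagnetic resonance on the ferric wild-type protein.

If these checks agree, report one cysteine thiolate ligand for the isolated tail and state the buffer used. Keep the claim to that construct, because these measurements do not establish how the full-length protein binds heme in a zebrafish membrane.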